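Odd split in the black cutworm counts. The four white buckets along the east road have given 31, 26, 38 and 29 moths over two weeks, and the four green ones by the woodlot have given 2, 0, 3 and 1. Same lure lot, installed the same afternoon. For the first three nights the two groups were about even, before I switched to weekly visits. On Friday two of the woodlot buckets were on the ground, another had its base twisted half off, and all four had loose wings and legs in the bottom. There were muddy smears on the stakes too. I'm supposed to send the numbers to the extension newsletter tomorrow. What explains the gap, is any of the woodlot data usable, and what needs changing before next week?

Something is almost certainly raiding the woodlot traps and eating the catch, most likely raccoons. Fallen buckets, a twisted base, muddy stakes and leftover wings all fit, and weekly visits let a meal accumulate. Mice or birds can also leave wings, but would hardly twist off a base. Color and location could have some effect, but the even start argues against either explaining this gap.

Treat the woodlot counts after the first three nights as missing, including the zero. Those first nights are usable if you recorded them separately and the traps were intact. Wings show that moths arrived, but won't give a dependable count.

For the newsletter, send the east road figures with their dates: 124 moths in four traps, averaging 31 per trap over two weeks. Add, "Four woodlot traps were excluded because of apparent animal damage." Weekly totals cannot establish the two-night intensive capture often used to start cutting date predictions, so label the interval clearly.

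Before next week, I would do the following:

1. Move the woodlot traps into the open, 50 m or more from the trees if you can, and record the new positions.
2. Hang them about 1.5 m high from firmly driven smooth metal poles with raccoon baffles, and wire or clip each base to its funnel. Secure the road traps too.
3. Clean out the remains and replace missing or damaged lures. Check any killing strips, and pick up those that fell out.
4. Empty the traps every day or two for the first week, then at least twice weekly during the flight.
5. Swap two white and two green buckets between the sites, so that color is no longer tied to location.

If the counts recover and the wings disappear, you have fixed it. Wings in a bucket that is still closed suggest mice or insects, which a trail camera or close inspection should settle. If raids continue, abandon the woodlot edge for another open field.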